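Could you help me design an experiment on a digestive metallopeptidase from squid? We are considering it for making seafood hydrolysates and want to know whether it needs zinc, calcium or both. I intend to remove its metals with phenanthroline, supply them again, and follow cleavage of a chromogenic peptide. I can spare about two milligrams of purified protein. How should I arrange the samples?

Add an EDTA arm, because the stripping agent may determine whether anything comes back. The isolated peptidase domain of the collagenase ColT responds to zinc plus calcium after a night in EDTA, yet fails to respond after phenanthroline. Findings vary between laboratories, so treat this as a risk to test in your squid enzyme.

1. Hold three aliquots overnight at 4 °C with 10 mM EDTA, 10 mM phenanthroline or no chelator, keeping the solvent identical.
2. Desalt into a buffer your enzyme tolerates, without added zinc or calcium.
3. Divide each four ways: no metal, 10 µM ZnCl₂, 10 mM CaCl₂ or both. Allow 30 minutes in the cold. These are starting conditions borrowed from ColT.
4. Assay with those metal concentrations maintained, scaling to unstripped enzyme given both metals.
5. Judge each rescue against that arm's own no-metal rate.

With phenanthroline alone, a flat response could make you discard an essential metal. If neither arm recovers, desalt again, titrate zinc and incubate longer. If both recover, use either. If just one does, work out the metal requirement with that chelator.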